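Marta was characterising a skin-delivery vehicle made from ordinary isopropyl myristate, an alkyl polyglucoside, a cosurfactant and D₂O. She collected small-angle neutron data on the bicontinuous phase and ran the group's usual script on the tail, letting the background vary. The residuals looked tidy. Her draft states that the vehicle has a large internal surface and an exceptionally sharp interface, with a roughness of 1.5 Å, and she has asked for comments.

Neither claim is established. Glucoside headgroups may contribute extra high-q intensity, depressing roughness t and raising area, while a free background conceals the misfit. Marta should fix the background independently, refit, and inspect q⁴exp(q²t²)I for a plateau over the whole tail. She should also compare her S/V with 14φ(1−φ)/d, taking d from a Teubner–Strey peak fit and φ as oil/(oil + water) by volume. A clearly larger area suggests bias. A plateau permits apparent values only, whereas a stubborn shoulder means dropping both. The claim of sharpness should go either way.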